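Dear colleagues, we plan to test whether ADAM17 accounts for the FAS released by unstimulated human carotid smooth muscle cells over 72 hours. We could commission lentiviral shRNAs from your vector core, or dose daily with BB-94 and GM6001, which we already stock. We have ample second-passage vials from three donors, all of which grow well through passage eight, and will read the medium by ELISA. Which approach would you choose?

With primary cells, people usually fear running out of passages during selection, but your stocks leave plenty of room. The more useful comparison is what each approach would tell you if nothing changed. A null result carries weight only when you know that the intervention took effect, and for a drug acting on days of background activity this is hard to establish. Even blocking a brief, stimulated response from another substrate wouldn't show it.

In your system the difficulty is real. Daily 10 µM BB-94 or 50 µM GM6001 only weakly reduces constitutive FAS release, while loss of ADAM17 reduces it clearly. No explanation has been confirmed. The cheaper route is thus likely to make a substantial contributor seem dispensable.

We would choose the shRNAs, since disappointing drug results couldn't exclude ADAM17 and you would need the knockdown anyway. Order two independent hairpins, with non-targeting and empty vectors, and keep untransduced wells too. Check ADAM17 protein as collection opens and closes, and measure FAS per cell in at least three biological replicates across two or more donors.

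We also suggest separate TIMP-1, TIMP-2 and TIMP-3 adenoviral vectors, against an empty one. Suppression by TIMP-3 only would be consistent with ADAM17. Titrate the dose and measure caspase-3, because 600 infectious units per cell of the TIMP-3 vector can trigger apoptosis, and 300 can do so once ADAM17 is depleted. Treat the TIMP pattern as support, and accept ADAM17 dependence if both hairpins lower release.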